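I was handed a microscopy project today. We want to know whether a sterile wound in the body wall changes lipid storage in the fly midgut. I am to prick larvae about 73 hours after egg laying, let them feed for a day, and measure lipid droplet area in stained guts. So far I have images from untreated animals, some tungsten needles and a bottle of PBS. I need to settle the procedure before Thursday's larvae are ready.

If I rushed this, I could report a distant response to wounding that was really direct injury to the gut. Larvae this age are pressurized, and pricking them in PBS regularly sends gut and fat body out through the hole. I cannot count on practice to fix that.

So I need mineral oil over the site when the needle goes in. I'll put 50 µL on about eight layers of parafilm, add the larvae, and prick the side of abdominal segment 7 or 8 with a roughly 1 µm tip. Then they stay in the oil on ice for ten minutes before getting fresh food.

My existing images won't serve as controls, because those animals had neither oil nor cold. I'll take unwounded siblings through both.

I'll reject anything with tissue sticking out, and dissect wounded larvae only if they have a dark clot. I have no measured yield to plan around, since the advantage of oil is a qualitative observation. A practice batch, scored after chilling and again the next morning, will tell me how many to prepare.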